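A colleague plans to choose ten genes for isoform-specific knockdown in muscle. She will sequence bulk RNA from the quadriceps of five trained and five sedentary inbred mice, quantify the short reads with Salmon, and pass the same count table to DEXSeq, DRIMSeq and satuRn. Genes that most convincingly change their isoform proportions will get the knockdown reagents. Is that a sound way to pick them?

One table won't suit all three. In simulations, dividing transcript counts by their quantification overdispersion controls DEXSeq's gene-level false discovery rate (FDR), barely helps DRIMSeq and worsens satuRn's rankings. She should request 100 Gibbs resamples, import with catchSalmon, compute `catch$counts / catch$annotation$Overdispersion`, filter, normalize, and run edgeR's glmQLFit and diffSplice. That pipeline ranks best and controls FDR, though division's share of the credit is unsettled. Labs report differing results, so she should test it on simulated reads matching her experiment. Unless another option wins, she should order reagents from edgeR's list.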